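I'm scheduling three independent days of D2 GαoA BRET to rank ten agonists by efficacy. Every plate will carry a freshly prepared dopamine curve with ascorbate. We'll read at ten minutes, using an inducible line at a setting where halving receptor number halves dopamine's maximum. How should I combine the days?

Dopamine oxidation is the familiar concern, but fresh solutions with ascorbate cover that. Before averaging plateaus from a downstream signal, I'd ask whether they still follow the activity behind them. Chemical modification of a channel pore, for instance, can barely slow when reagent is cut sharply, probably because another step limits the rate.

The receptor version needs spare receptors. With those, GαoA BRET can bring very weak D2 agonists, even one that looks negative by cAMP, level with dopamine. Labs report mixed results, so each system needs checking, but your proportionality already supplies that check. If you had a reserve, losing half the receptors would leave most of the maximum intact.

Your plateaus can therefore rank efficacy. Fit each curve with a free maximum, divide by dopamine's on the same plate, and report the mean and confidence interval, counting each day as one replicate.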